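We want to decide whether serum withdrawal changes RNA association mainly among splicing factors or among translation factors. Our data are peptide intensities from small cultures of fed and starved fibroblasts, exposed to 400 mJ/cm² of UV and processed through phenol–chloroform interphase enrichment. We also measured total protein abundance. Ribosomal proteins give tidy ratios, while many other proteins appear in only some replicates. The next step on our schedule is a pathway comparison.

Write each measured intensity as I = cB + e, where B is the RNA-bound amount, c is capture efficiency and e is measurement noise with standard deviation s. The relative error is approximately s/(cB). UV links few bound molecules, making c small. Scarce proteins therefore become noisy or vanish first, and the pathway comparison partly reflects which group was easier to measure. Imputation cannot restore that information.

The remedy is to increase c without admitting unbound protein. Repeat both conditions using 0.1% formaldehyde in PBS for 10 minutes at room temperature, then 125 mM glycine for 5 minutes. This captures much more protein than UV. Isolate the interphase three times, digest its RNA, re-extract, and quantify the organic-phase proteins. Divide each starved-to-fed ratio by the corresponding total-protein ratio before comparing pathways.

Keep the dose mild, since purity with stronger fixation is unestablished. Fibroblasts also need their own check: SRSF1 recovery should require RNase, and histone H3 should stay out. The ratios include indirect association, so use UV for any claim about direct contact.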